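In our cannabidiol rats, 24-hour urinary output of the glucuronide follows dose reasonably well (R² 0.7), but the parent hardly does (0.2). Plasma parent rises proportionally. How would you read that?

I'd read that as the expected behavior of cannabidiol. Proportional plasma levels say exposure is tracking dose, and urinary parent is simply a poor measure of it. CBD is very lipophilic, highly protein bound and cleared mainly by metabolism, with much of the dose leaving in feces. So little reaches urine unchanged that small artifacts can swamp it.

The likeliest contributors are these:

- Some glucuronide may hydrolyze during collection or storage. When conjugate greatly exceeds parent, a few percent breakdown makes a large difference. Compare fresh urine frozen immediately with a portion left at room temperature for 24 hours, and collect on ice if parent rises.

- Parent sticks to cage funnels and plastic tubes. Pass spiked blank urine through the setup and measure recovery. Silanized glass and a methanol rinse of the funnel and container help.

- Feces or spilled formulation can add parent, particularly after oral dosing. Look for isolated high values in dirty samples, and improve the separation if they coincide.

- Parent may be near the quantification limit. If so, extract a larger volume with a deuterated internal standard. Check too that it separates from the glucuronide, which can fragment back to parent in an MS source.

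- Converting to 24-hour output can itself weaken the fit. A lipophilic compound's concentration may barely depend on urine flow, in which case multiplying by volume mostly adds noise. Check that volume doesn't vary with dose, then refit both analytes as plain concentrations. Even the glucuronide may fit about as well that way.

The quickest first look is to compare parent concentrations with your LOQ and fit them against dose, then plot the ratio of parent to glucuronide for each rat. Scattered high ratios suggest hydrolysis or contamination, whereas a steady rise with dose would make a real change in handling worth considering. Saturated clearance is unlikely given the plasma results.

Unless you specifically need renal clearance, I wouldn't spend long on it. Use plasma AUC for exposure and the glucuronide as your urinary marker, since an R² of 0.7 is respectable for 24-hour collections. If breakdown proves variable, measure total CBD after β-glucuronidase treatment, with a glucuronide control to confirm complete hydrolysis.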